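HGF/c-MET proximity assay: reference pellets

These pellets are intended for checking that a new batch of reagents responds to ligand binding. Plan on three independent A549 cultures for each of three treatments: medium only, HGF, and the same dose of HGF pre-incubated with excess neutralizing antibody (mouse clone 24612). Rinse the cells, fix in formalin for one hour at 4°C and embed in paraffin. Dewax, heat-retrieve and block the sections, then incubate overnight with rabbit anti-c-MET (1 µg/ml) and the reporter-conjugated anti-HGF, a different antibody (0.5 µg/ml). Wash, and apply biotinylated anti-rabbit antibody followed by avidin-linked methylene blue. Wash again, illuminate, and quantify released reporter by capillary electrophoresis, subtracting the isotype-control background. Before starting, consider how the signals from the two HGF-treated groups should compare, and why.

I'll start with what produces the signal. Reporter is released when anti-HGF sits near the methylene blue assembled on c-MET, so I need ligand held at the receptor when the cells are fixed. HGF alone should provide that. Pre-incubation with excess neutralizing antibody should tie up the ligand in solution, leaving much less to engage c-MET.

Could the neutralizing antibody instead hide HGF from the detection antibody, so that I mistake interference for lost binding? Using a different detection antibody doesn't guarantee a separate epitope. But for masking to explain the drop, most of the antibody-coated HGF would have to bind the cells anyway, survive the rinse and remain covered after embedding and heat retrieval. Neutralized ligand should largely leave with the medium, well before the detection antibody arrives, and retrieval should denature much of any residual mouse antibody. Masking might trim a small remaining signal, but I can't see it being the main cause of the difference.

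I also wonder whether retained mouse antibody could attract the biotinylated secondary and create signal beside HGF without any c-MET. That would require both substantial retention and appreciable cross-reaction of an anti-rabbit reagent with fixed, heated mouse IgG. That combination is unlikely to fill in the expected drop.

Finally, is one hour of cold formalin enough to hold the ligand in place? It is a light fixation, but formalin reaches rinsed cells quickly, and the cold slows dissociation and internalization. Any partial loss would reduce the size of the signal without reversing the comparison.

I expect the HGF-only pellets to give a clearly higher isotype-subtracted signal, with the neutralized group falling to or near the medium-only level because fewer HGF/c-MET complexes formed. A small residual would fit incomplete neutralization. That pattern would be good evidence that the new reagents respond to ligand binding.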